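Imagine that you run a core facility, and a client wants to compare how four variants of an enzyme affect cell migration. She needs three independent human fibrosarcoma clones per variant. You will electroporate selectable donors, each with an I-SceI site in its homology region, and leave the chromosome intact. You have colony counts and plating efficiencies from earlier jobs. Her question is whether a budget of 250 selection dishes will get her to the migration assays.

Your answer depends on where the donor gets cut. Most of us would reach for the enzyme and linearize it at the bench. In these cells, though, expect that to give roughly a third of the colonies you would get by cutting it after delivery. Worse, you may recover no targeted clones, and then she has nothing to assay.

So quote for circular donor, 10 micrograms, delivered with about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. Put each variant about 1 kb from the cut, because nearby changes tend to be erased during repair.

Now let's budget. Integration frequency is resistant colonies divided by viable cells, meaning cells plated times plating efficiency. Assume 0.001, so 100,000 viable cells give 100 colonies per dish. If one per thousand is targeted and 60% keep the variant, each dish supplies 0.06 useful clones. Twelve clones take 200 dishes. Pre-cutting would demand about 600 even if targeting were unharmed.

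Should you promise? Not yet, because these estimates may not transfer to her locus. Pilot both forms with equal total DNA, check both junctions, and sequence.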